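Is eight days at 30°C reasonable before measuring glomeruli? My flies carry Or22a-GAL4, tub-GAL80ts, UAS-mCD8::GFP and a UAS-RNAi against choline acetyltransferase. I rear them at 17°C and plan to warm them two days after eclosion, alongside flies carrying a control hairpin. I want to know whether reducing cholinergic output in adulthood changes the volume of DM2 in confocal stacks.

Yes, go ahead. That schedule would worry me if you were expressing tetanus toxin light chain, which can injure olfactory axons and distort their labeled volume, particularly in young adults given strong induction. In that case you would age the flies first and use a cooler, shorter shift.

Your effector is a hairpin, so this toxin-specific precaution does not apply, and cutting back induction could just weaken your knockdown. Give both genotypes the full eight days at 30°C, verify the knockdown, and compare DM2 volumes blind to genotype.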